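When a drug response vanishes in the BRAF kinase mutant R509H, it is easy to conclude that the drug needs paired kinases. But this change to the pairing surface also weakens binding of some inhibitors, so less drug may be bound.

Likewise, yeast Orc4-R267A is meant to stop a replication complex from hydrolysing ATP, but also impairs DNA binding under stringent conditions. Both mutants do more than their labels say.

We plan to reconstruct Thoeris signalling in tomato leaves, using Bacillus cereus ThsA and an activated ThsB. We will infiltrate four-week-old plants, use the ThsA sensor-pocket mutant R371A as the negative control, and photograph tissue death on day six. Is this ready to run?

The control relies on a borrowed mutation being selective. Because a protein's activities depend on shared structure, damage seldom respects that intention.

- **Intended loss:** pairing in BRAF, hydrolysis in the yeast complex, and sensing in ThsA.
- **Additional loss:** drug binding, DNA binding, and probably the sensor's hold on ThsA's NADase.
- **Difference:** the first two lose a response, whereas ThsA gains activity.

In Nicotiana benthamiana, R371A alone kills leaf tissue. That is only a suspicion for tomato, but a dying control would make a working pathway look independent of its signal.

Run a pilot first, treating R371A as a possible gain-of-function allele. Express it without ThsB beside wild type, catalytically dead N112A and empty vector. Check that protein levels are comparable, measure NAD+ at about 40 hours, and score death on days five to six. Greater depletion than wild type indicates autoactivity. In the main experiment, test signal dependence using wild-type ThsA with catalytically dead ThsB.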